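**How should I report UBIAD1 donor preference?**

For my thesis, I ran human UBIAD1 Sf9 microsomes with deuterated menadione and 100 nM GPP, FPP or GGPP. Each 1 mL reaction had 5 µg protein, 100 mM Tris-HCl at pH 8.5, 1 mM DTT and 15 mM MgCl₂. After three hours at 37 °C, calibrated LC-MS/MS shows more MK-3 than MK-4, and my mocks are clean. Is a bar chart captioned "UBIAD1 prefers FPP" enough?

**Accepted answer**

Your chart supports that caption only at 15 mM added magnesium. Identical buffers look fair, but this ingredient moves the reactions in opposite directions. With microsomal human UBIAD1, GPP and FPP give more product as MgCl₂ approaches 30 mM, while GGPP gives the most when you add none. Your buffer may have picked the winner.

Rerun the assay as a grid of all three donors against 0, 0.1, 1, 10 and 30 mM added MgCl₂, plus 15 mM to connect with your existing data. The fraction of MK-4 activity your buffer cost you is 1 − (rate at 15 mM/rate at zero).

Then make two panels. One should compare donors in the same buffer, and the other should show each at its best magnesium concentration. Put those concentrations in the caption. Avoid calling the zero condition metal independent, since membranes carry residual Mg²⁺ and that claim requires chelation and add-back.

Results elsewhere are mixed, and purified enzyme can be stimulated by magnesium even with GGPP. Let your grid settle it for these microsomes, and retest both magnesium and pH for any other preparation.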